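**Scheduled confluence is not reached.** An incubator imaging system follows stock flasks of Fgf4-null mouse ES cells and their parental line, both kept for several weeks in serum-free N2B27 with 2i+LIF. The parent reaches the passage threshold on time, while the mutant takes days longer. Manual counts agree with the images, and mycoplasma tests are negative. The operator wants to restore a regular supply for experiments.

Suspect the medium before discarding the clone. Although 2i already inhibits MEK, Fgf4-null cells can proliferate very poorly in it over long periods without serum.

Maintain them on fibronectin in 2i+LIF supplemented with 10% fetal bovine serum, and reset splits from their own counts, as recovery may be partial. Wash serum out at least one day before experiments, since it adds signals of its own.

This advice rests on one parental background. Confirm it by imaging sister flasks with and without serum over several passages.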